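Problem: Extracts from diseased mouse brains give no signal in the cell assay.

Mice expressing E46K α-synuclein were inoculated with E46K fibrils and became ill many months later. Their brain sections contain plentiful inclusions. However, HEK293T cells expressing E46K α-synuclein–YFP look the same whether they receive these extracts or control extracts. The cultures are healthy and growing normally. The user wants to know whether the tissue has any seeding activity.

These aggregates had months to build up in neurons, whereas HEK293T cells divide about daily. Slowly growing seeds may therefore be diluted away even when the reporter's sequence matches theirs.

Repeat the assay with full-length α-synuclein–YFP carrying both E46K and A53T. The first mutation is thought to fit the seed's fold and the second to speed aggregation, although this explanation is untested. After about four days, compare aggregate fluorescence per cell with that of the same line given control-inoculated brain. Trust negative readings only once inclusion-bearing brain clearly exceeds that background.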